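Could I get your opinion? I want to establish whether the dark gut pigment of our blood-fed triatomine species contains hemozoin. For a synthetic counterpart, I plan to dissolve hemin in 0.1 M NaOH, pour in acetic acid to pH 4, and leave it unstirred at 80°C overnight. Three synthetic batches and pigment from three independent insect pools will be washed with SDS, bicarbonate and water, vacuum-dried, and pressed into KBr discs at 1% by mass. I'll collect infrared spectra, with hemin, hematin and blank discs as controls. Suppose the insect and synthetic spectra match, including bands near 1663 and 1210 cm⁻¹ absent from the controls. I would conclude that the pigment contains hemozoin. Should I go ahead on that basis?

Your identification rests on what those two bands represent. In hemozoin, a propionate group of each heme binds the iron of its partner, giving absorptions near 1663 and 1210 cm⁻¹. Hemin and hematin lack that linkage, so they are appropriate controls.

One risk is that pouring in acid precipitates heme within seconds, far faster than ordered crystals grow. The first solid will probably be largely amorphous. However, conversion to beta-hematin in hot acetate takes roughly minutes to hours, and pH 4 is suitable, so overnight should be enough even without stirring. Acetic acid also forms a buffer as it neutralizes the hydroxide, limiting overshoot. Bicarbonate preferentially removes unconverted heme, and a failed synthesis would reveal itself through missing bands.

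Material is unlikely to run short. Blood carries roughly 6 mg of heme per millilitre, so a meal of 0.1 to 0.3 mL supplies about 0.6 to 2 mg. A 200 mg disc needs 2 mg of pigment, which a modest pool should provide despite incomplete conversion and washing losses.

Residual protein absorbs near 1655 cm⁻¹ and moisture near 1640 cm⁻¹, so either could confuse the upper band. Both give broad features, though, and neither would reproduce the sharp pair together with the remaining fingerprint. SDS washing, drying and blank discs further reduce that risk. Creating hemozoin during preparation is also unlikely, because the insect pigment never meets the hot acid, alkaline washing favours dissolving free heme, and your controls undergo the same pressing.

I would go ahead as planned. If the spectra match across all three pools as you describe, the risk of misidentification is low, and I would be quite confident that the pigment contains hemozoin. That wording suits the evidence, since it makes no claim about what proportion of the original pigment is hemozoin.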